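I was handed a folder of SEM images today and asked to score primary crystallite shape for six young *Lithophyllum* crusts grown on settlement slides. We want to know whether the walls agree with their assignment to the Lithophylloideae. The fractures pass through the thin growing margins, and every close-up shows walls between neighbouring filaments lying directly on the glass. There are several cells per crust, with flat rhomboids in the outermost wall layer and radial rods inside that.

Can I simply score what I have been given? The thing that would stop me is a set of images from the perithallus. In a thick crust that tissue fills most of the fracture, and its primary crystallites often look like grains even when the hypothallus has regular plates. Epithallial walls are seldom much clearer. With such images I would have to go back and find basal cells, or cells overgrowing an old conceptacle.

But these filaments lie on the glass, so they are primary hypothallus. No perithallial wall enters the scoring, and I have no reason to fracture or image anything again.

I will score the folder in the ordinary way, reading face-on crystallites in the outermost layer, confirming across cells and entering the tissue beside each result. Labs have had mixed results with this character, so my routine check against the same tissue in a sequenced reference still applies. Rhomboidal plates together with radial secondary rods support the Lithophylloideae, and I will report that for each crust whose cells agree.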